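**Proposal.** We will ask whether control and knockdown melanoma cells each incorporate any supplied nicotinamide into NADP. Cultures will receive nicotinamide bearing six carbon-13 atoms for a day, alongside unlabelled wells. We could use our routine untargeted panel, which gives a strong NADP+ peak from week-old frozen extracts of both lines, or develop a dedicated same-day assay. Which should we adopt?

**Review.** Natural carbon-13 might be the first objection, but the unlabelled wells account for it.

The week's storage is more interesting, since molecules left together can continue converting. A purified paired protein, for example, can slip back into a mixture with its single form in the fridge. NADP probably decays and interconverts in generic extracts, and untargeted comparisons of pool size can come out backwards. Such claims need a check against related metabolites and a fresh, targeted measurement that preserves both forms.

That error depends on comparing amounts between samples, whereas you ask only whether label is present. Decay removes heavy and light molecules essentially alike, oxidation and reduction leave the carbons in place, and you have ample signal. Use the routine panel, and look for the peak six mass units heavier in each line.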